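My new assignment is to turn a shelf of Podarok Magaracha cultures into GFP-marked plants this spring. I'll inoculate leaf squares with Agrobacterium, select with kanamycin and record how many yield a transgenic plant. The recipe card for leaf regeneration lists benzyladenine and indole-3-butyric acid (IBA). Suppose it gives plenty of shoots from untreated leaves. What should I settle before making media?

I must change the auxin, using about 0.4 mg/L indole-3-acetic acid (IAA) where the card says IBA. Untreated leaves are a poor guide: once inoculated and on kanamycin, this cultivar makes glowing callus but no transgenic plants with IBA, and higher doses don't fix it. IAA yields occasional transgenic shoots, so I'll need hundreds of squares. Any other grape that stalled similarly would need the auxins compared after inoculation, under identical selection, since the benefit might not carry over. This spring's plates get IAA.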